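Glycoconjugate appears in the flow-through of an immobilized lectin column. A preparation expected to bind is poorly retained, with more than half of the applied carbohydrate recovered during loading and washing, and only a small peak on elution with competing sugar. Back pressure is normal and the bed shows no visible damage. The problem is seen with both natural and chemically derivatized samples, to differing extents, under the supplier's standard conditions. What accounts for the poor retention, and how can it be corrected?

The likeliest causes are overloading or insufficient contact time, followed by reduced lectin activity. Derivatization can weaken binding further, but cannot explain the natural sample's behavior.

Reapply a little flow-through to the regenerated column. If it binds, reduce the load fivefold and stop the flow for 30 minutes before washing.

If it passes through again, test a known ligand, such as ribonuclease B for concanavalin A. Poor control binding suggests metal loss, residual eluting sugar or deteriorated lectin. Wash thoroughly and restore the required metals (1 mM each of calcium and manganese for concanavalin A, in phosphate-free buffer), replacing the resin if that fails.

If the control binds, desalt the sample to remove competing sugars and chelators. Material that remains unbound probably lacks accessible binding sites and needs lighter derivatization, another lectin or ion exchange.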